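An RNA chemist would naturally assume that a capture tag merely retrieves whatever a drug-like probe binds. Yet built-in desthiobiotin can collect enough unrelated RNA to hide the true target, probably because the tag or its linker is slightly sticky.

Likewise, peptides carrying phosphate groups can slip through an iron-based enrichment tip once they are given mass tags, although the phosphates are untouched and the loading conditions suit untagged peptides. In both cases, an attachment changes how its carrier behaves.

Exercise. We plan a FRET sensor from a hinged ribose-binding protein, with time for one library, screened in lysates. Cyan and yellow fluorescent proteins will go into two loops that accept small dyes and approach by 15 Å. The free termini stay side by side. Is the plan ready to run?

Solution. The plan trusts sites proven only with much smaller attachments, and added bulk can block native contacts. Here the fluorescent proteins are the tags, and folding and closure are the behaviours at risk. Suspect few responders, and a usable scaffold wrongly discarded.

Change the architecture first. In the ADP-binding protein ParM, adjacent termini can yield more sensors than mobile loops, probably partly because FRET also reports fluorophore rotation. That is only one scaffold, so test it here. Fuse five donors and five acceptors, native and circularly permuted, to the intact protein's ends in all 25 combinations. Keep clones whose two emission peaks move reproducibly in opposite directions with ribose.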